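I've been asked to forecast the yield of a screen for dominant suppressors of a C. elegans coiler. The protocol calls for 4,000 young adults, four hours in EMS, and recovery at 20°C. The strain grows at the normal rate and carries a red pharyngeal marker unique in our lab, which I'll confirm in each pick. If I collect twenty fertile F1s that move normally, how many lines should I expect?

Stray wild-type worms would be everyone's first concern, but the marker takes care of those.

What bothers me is that I'd be scoring the immediate products of nearly finished gametes. A chemical hit only becomes a mutation when it is miscopied, and that may be several divisions away. In a gamete, those divisions belong to the next animal, which can end up mutant in some cells only.

My twenty could therefore have corrected nervous systems and unaltered germlines. That explanation is only probable, and it gives me no number. As a practical matter, though, most candidates from treated adults don't transmit. I should expect a few lines at best, and promising twenty would badly oversell the screen.

I'll ask to treat L2s instead, since we're picking dominants in the F1. Nearly all fertile candidates should then transmit, and sibling clusters usually run to only five or fewer. I'll bleach, let the eggs hatch unfed overnight, and start EMS about 20 hours after adding food, checking that the worms are about a third of adult length. Then I'll spread them over many plates, search throughout the laying period, and count one line per plate once its F2 confirms it.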